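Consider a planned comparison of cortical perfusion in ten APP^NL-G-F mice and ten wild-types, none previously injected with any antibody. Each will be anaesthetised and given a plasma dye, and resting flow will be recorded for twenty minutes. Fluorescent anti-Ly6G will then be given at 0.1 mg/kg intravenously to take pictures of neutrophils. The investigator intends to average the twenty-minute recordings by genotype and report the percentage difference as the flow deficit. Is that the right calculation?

A flow recording reflects the animal's resting state plus the effect of whatever it has received up to that moment. We can derive the right calculation from this.

1. Let W be mean resting flow in wild-types and M be mean resting flow in model mice. The deficit we want is W − M.

2. Let a be any change that the label has caused in wild-types by the time of recording, and b the corresponding change in model mice. The recorded means are W + a and M + b.

3. Subtracting gives a recorded deficit of (W − M) − (b − a). It equals the true deficit only when a and b are equal, which identical injections do not guarantee.

4. Consider flow recorded after labelling. In anaesthetised APP^NL-G-F mice, 0.1 mg/kg of intravenous anti-Ly6G raises cerebral flow within 1.5 hours, and no rise is detected in wild-types. Then b exceeds a, and the recorded deficit is too small. Results are not uniform across labs, so anyone using post-label readings should check their own model mice, comparing the change from baseline after antibody with that after an equal volume of vehicle.

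5. Now apply the timing of this plan. Every resting recording ends before that mouse receives any antibody, and only those recordings enter the calculation. A later injection cannot change an earlier measurement, so a and b are both zero.

6. The recorded deficit therefore reduces to W − M. This holds however strongly the mice respond once the pictures are being taken, so the reported figure needs no adjustment, vehicle group or extra cohort.

The investigator's calculation is right. Take one resting value per mouse, average within each genotype, and report 100 × (W − M) / W with its confidence interval, just as intended.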